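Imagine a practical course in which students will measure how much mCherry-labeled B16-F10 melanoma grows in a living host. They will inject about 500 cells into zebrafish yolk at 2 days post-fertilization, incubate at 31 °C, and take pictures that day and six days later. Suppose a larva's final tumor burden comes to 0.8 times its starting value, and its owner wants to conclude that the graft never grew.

**1. Why doesn't the conclusion follow?**

Two pictures cannot show what happened between them. In this system, B16 burden gains roughly two-thirds by day 3, falls suddenly by day 4 and continues downward. A graft can grow substantially and still finish below its starting size.

**2. What should the class record instead?**

They should measure projected tumor area × mean fluorescence every day, calibrated to cell number and scaled to day 0. If this graft peaked at 1.6, growth would be 1.6/1 = 1.6 and persistence would be 0.8/1.6 = 0.5. A curve with no peak needs only final/initial.

**3. How should the instructor prepare grafts that last the week?**

One lab's results may not match another's, so she should rehearse with daily imaging of yolk and perivitelline grafts at the same temperature. If only the perivitelline site gives growth, the class should use it. For yolk grafts, dexamethasone prevents the sudden fall, so she should supply it at a dose the larvae tolerate and assign a vehicle group for comparison.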